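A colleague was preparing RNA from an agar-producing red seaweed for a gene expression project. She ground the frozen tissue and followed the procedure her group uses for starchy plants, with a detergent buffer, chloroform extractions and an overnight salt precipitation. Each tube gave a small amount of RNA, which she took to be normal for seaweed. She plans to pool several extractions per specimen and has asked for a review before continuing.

She should change the extraction before spending more tissue on pooling. Her CTAB/LiCl routine is mainly advantageous for brown seaweeds, which are loaded with phenolics and alginate. In agar-producing reds, guanidine and a silica column typically give at least about four times as much RNA, and it tends to be less degraded. Speed is the likely reason, since RNases are inactivated at once and nothing is lost to precipitation. A kit marketed for polysaccharide-rich plants is unlikely to help.

She can use an ordinary plant RNA column kit. Alternatively, she can vortex 150–200 mg of frozen powder for a minute in 0.5 mL of 8 M guanidine hydrochloride with 20 mM each of MES and EDTA, clear it by centrifugation, and bind it to silica with one volume of absolute ethanol. Washing, elution and DNase treatment follow.

This guidance rests on few species, so she should try both chemistries in triplicate on one powder. Provided the yield suffices, integrity should decide, with a target 28S/18S ratio of 1.0 or higher.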